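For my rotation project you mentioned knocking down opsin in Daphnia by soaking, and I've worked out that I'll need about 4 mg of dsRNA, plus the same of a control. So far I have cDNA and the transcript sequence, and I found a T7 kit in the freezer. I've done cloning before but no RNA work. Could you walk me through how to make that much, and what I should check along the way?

I'd transcribe both strands from a plasmid with two outward-facing T7 promoters, each copying its own target. A PCR product with a promoter at each end is quicker to make but can yield severalfold less, probably because opposing polymerases collide. Budget 1 to 2 mL of reaction per dsRNA, possibly several kits, so check your supply first.

Choose 400 to 500 bp of coding sequence and compare it with the other Daphnia opsins, since there are many and shared stretches of about 19 bases or more risk cross-silencing. A similar length of GFP makes a good control. Clone, in order: target, leftward promoter, 225 bp spacer, rightward promoter, target. Copy the promoter from the kit manual, including its final Gs. Both targets must point the same way, or you'll make only one strand. Add three terminators at each end, oriented to stop outgoing transcription. Sequence to confirm both copies, linearise in the backbone and column purify. Use 250 fmol per 20 µL.

Use gloves, filter tips and nuclease-free water, and stay away from miniprep buffers, which contain RNase. Run a 20 µL pilot alongside the kit's control to test the enzyme and measure your yield, then scale up in 200 µL portions. Assemble at room temperature, because cold buffer can precipitate the template, and incubate at 37°C for two to six hours. Longer incubation may narrow the gap, so pilot the PCR version (promoter and a few spare bases on both primers, 1 µg per 20 µL) while you clone.

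Treat with DNase for 30 minutes, heat to 75°C for five minutes and cool slowly to anneal. Trim the single-stranded terminator tails with RNase T1, then extract with phenol/chloroform. Add a tenth volume of 3 M sodium acetate and one volume of isopropanol, chill, spin for 20 minutes and wash twice with 70% ethanol. Dissolve in water while the pellet is still slightly damp.

Look for one band near the expected size on agarose and an A260/A280 around 2. Quantify using 46.5 µg/mL per absorbance unit, and compare with a ladder, since leftover nucleotides inflate readings. Freeze aliquots, and test survival and knockdown in a few animals before making the full batch.

If you'll need this much repeatedly, expression in HT115 bacteria (where inward-facing promoters work well) is cheaper, though less pure, and buying custom dsRNA may cost less than new kits.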